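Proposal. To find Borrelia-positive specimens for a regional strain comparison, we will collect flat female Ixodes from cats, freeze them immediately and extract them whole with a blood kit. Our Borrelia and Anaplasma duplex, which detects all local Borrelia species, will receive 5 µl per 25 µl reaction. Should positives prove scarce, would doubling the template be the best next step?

Review. Missing a local species is unlikely, given the assay's coverage. My concern is enlarging the sample's share of an enzyme reaction, which also enlarges the dose of any inhibitor. In sequencing library preparation, an enzyme that opens hairpin adapters works poorly in unpurified ligations, probably because of something carried over. Here the tick eluate is the carrier, and doubling it could lose specimens you need.

Even flat, kit-purified ticks from hosts can inhibit qPCR, abolishing one target in some extracts while others show normal Cq values. Not every laboratory sees this, so check. Spike both targets into reactions with 40–50 negative extracts at 2, 5 and 10 µl, and count failures per target. Then retest the negatives in duplicate at a failure-free volume, probably 2 µl.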